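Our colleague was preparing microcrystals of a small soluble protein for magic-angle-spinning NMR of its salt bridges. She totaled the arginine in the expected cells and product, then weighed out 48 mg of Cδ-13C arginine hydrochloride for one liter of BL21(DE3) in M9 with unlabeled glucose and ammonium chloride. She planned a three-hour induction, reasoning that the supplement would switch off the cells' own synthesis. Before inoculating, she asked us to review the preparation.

The culture volume should be halved. Her salt supplies 40 mg/L of free arginine, which matches a biomass budget but is likely to label poorly. Despite feedback inhibition, incorporation is sigmoidal in dose. It stays low up to about 40 mg/L and exceeds 85% at 80–120 mg/L, even with glucose and ammonium available. Diversion into polyamines is a possible but unproven explanation. The shortfall arises in the flask, so it affects a solid sample just as it would a solution.

We recommend the following steps.

1. Use all 48 mg in 500 mL for 80 mg/L of free arginine, or in 400 mL for extra margin. The hydrochloride weighs 1.2 times as much as the free amino acid. A trifluoroacetate salt would first need cation exchange, with elution in dilute ammonia.
2. Add the label at an OD600 of about 0.6, induce 30 minutes later, and express for about three hours at 37 °C.
3. Before crystallizing, record solution 1H–13C HSQC spectra of the product and a concentrated unlabeled reference.
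4. Calculate s, the mean labeled-to-reference height ratio of the natural-abundance methyl peaks, to correct for concentration and scan count.
5. Calculate the same ratio, R, for each arginine Cδ–Hδ peak near 43.5 and 3.1 ppm, omitting reference peaks close to the noise.
6. Average 0.011 × R/s across residues to estimate the labeled fraction. If the label is deuterated at β and γ, expect a carbon shift of about −0.2 ppm and possibly inflated heights.

These doses rest on narrow evidence, and other labs' results are mixed, so she should check before filling a rotor. For denser cultures, longer inductions, D2O or another strain, she should test small cultures across 40–160 mg/L, fit a sigmoid, and take the lowest dose on the plateau.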